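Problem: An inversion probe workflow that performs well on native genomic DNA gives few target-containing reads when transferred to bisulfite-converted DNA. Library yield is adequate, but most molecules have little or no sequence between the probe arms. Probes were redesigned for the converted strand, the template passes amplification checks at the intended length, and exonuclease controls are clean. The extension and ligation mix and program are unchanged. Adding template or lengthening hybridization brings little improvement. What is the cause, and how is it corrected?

The likeliest cause is that the inherited fill conditions do not suit converted DNA, so empty circles outcompete real captures. They survive exonuclease and amplify preferentially, giving good yield with few inserts.

1. Check the polymerase. It must tolerate uracil and neither displace nor degrade the downstream arm. Many archaeal proofreading enzymes, including standard Phusion and Pfu, stall at uracil. If the mix contains one, replace it at the outset, even if a separate PCR enzyme amplified the template well.
2. Try a lower extension temperature for the AT-rich arms, and titrate the dNTPs. With Stoffel and Ampligase, more dNTP can mean fewer inserts, so compare 5, 50 and 500 nM for 16 hours at 50 and 53 °C with the original reaction. Other protocols work with much more, so confirm by sequencing, judging insert fraction and target coverage.
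3. If that does not help, let extension finish before ligase is present, since low-complexity DNA can splint probe ends together at imperfect sites. Add prewarmed ligase and its cofactor without cooling the tubes, incubate for 30 to 60 minutes, then digest as usual.

Include no-polymerase and no-template controls. Empty product that forms without polymerase confirms direct ligation, and its persistence without template points to the probes themselves.

Finally, remove probes that dominate the empty reads. Size selection can clear the remaining short products.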